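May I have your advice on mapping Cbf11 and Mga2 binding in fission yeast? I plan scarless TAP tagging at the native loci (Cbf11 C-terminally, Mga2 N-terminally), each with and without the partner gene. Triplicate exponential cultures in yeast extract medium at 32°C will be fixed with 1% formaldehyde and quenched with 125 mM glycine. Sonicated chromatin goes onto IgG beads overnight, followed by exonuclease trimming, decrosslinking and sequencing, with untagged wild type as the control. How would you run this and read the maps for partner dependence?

Your cells will live for generations with the tagged protein as their only copy, so a disabling tag would leave them short of normal lipid gene expression long before fixation. That should be visible, because losing either factor impairs growth. Scarless tagging preserves native regulation, and the Mga2 tag is on the appropriate end, since the N-terminal portion is released from the membrane-bound precursor to enter the nucleus. Serious impairment is unlikely if the tagged strains match wild type in growth, morphology and ole1 and cut6 transcripts.

A cell lacking the partner has a different history, growing slowly with disturbed lipid metabolism. It might make less tagged protein or process Mga2 differently, which could mimic failed recruitment. To explain a vanished peak, that loss would have to be substantial, so a western blot for Cbf11 and processed Mga2 should reveal it.

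At harvest, the cell remains warm and fed until formaldehyde arrives, provided you add it directly to the shaking culture. Crosslinking captures its state within minutes. Glycine at 125 mM does not consume all of the roughly 330 mM formaldehyde, but prompt cold washing makes further fixation minor. Overnight on the beads, the complexes are covalently held and still represent the growing cell.

I would run it as planned, harvesting at matched exponential density, fixing for a constant 10 to 15 minutes or so, and keeping inputs. Call peaks against the untagged control, locate footprints from paired exonuclease borders on opposite strands, and compare strains using background or spike-in scaling so that global loss is preserved. A peak that disappears without the partner, while the protein persists, is partner-dependent, and one that remains is independent. Loss in one direction suggests ordered recruitment, while reciprocal loss suggests mutual stabilisation. Coincident footprints support a shared complex without proving that both proteins contact DNA.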